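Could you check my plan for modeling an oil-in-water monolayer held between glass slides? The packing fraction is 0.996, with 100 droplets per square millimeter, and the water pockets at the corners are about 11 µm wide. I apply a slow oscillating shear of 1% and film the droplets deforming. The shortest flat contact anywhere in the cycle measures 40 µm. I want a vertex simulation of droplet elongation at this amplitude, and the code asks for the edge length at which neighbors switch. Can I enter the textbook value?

Yes, use it. That value becomes doubtful when contacts in a dense, confined emulsion shrink to about one junction width, because they can then collapse before the water pockets meet. Your shortest contact stays nearly four widths long, so none approaches that range.

Set ℓ = 2.0√((1−φ)/ρ), where φ is packing fraction and ρ is droplets per area. This gives about 13 µm between junction centers. Even twice that cutoff would trigger no exchanges. Start from your imaged packing, apply the 1% cycle, and compare the simulated elongation with your movie.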